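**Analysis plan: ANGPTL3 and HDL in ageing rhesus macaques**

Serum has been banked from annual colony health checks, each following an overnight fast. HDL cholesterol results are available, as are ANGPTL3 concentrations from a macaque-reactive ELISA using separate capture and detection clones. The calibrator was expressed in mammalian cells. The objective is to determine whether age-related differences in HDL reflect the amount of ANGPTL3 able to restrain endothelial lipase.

The conventional analysis would regress HDL on the ELISA values, but these combine inhibitory trimers with apparently inactive monomers. Cell-derived calibrators are mostly trimeric, whereas human serum seems mostly monomeric, making a more than twofold overestimate plausible. The human evidence is limited, and we will test whether it extends to macaques.

**Primary measurement.** One macaque-reactive N-terminal monoclonal will serve for both capture and detection, excluding molecules with only one epitope. The calibrator's trimer content will be verified by blue native PAGE.

**Acceptance criteria.** Size-fractionated serum must give one early peak in this assay. A wild-type spike must increase it. A trimerisation-defective spike must increase the later total peak with minimal trimer signal. Immunoprecipitation and native gels will identify monomer, because column markers can mislead. Any response to purified ANGPTL3/8 will require correction or another clone.

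**Statistics.** HDL will be modelled against trimer concentration and age, accounting for repeated sampling. Total ANGPTL3, ANGPTL3/8 and the trimer-to-total ratio in matching units will be reported by age. No concentration will be translated into percentage inhibition in vivo.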